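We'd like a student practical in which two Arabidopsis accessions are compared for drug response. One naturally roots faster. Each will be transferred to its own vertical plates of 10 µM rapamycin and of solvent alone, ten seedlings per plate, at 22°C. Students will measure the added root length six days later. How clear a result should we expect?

Unequal vigour is the obvious worry, but each accession has its own control to allow for that. The long wait between treatment and reading matters more, since groups that separate early can converge again. Low oxygen, for instance, curbs granule release by natural killer cells in mixed blood cultures on day three, yet by day seven they match controls.

Your students could likewise be scoring mostly recovered growth. I'd expect modest inhibition and a blurred difference, which they may read as an ineffective drug.

On agar, this dose can cease to slow roots after just a day or two, perhaps because it comes out of solution. Pilot the timing on your medium. Have someone dot the tips at transfer and daily, so that students can divide each day's growth by that accession's solvent growth on the same day. They should compare accessions while inhibition lasts, probably over the first 48 hours.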